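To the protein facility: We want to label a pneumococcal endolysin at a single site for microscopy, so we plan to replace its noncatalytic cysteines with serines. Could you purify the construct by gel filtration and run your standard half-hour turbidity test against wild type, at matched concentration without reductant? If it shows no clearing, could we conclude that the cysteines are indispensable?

Reply: That test gives a modified protein only the time an unmodified one needs. Anything that works sluggishly is then counted among the things that don't work. Toxoplasma researchers face this when drug-treated mutants survive but grow too slowly to clear patches in host cells within the usual week, and are scored as dead.

An uncleared suspension would be as ambiguous as their empty wells. You might call the cysteines indispensable and abandon a usable labelling scaffold.

Without reductant, such mutants can follow a sigmoidal course, with an hour or more of little change, then rapid lysis and killing close to wild type's. Please book at least three hours, which we will extend if the curve is unfinished. We will correct against enzyme-free cells and send you lag and maximal rate as separate values. A trace that stays flat would support only "no lysis within this time at this dose".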